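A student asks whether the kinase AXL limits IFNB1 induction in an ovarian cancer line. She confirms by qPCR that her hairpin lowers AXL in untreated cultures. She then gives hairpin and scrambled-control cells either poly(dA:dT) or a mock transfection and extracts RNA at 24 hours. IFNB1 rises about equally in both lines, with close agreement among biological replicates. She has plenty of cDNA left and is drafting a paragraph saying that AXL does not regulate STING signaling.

**Question 1. What must she measure before writing that paragraph, and why?**

She must measure AXL in the same cDNA that gave the IFNB1 values, covering both lines under both treatments. A stimulus can partly or fully restore a silenced transcript within a day. The lines may then respond alike because their AXL levels have converged, and close replicates offer no protection. Testing only whether DNA induces AXL in scrambled cells would miss this, since controls can stay unchanged while knockdown cells recover.

**Question 2. How should she analyze those measurements?**

She subtracts the reference Cq from the AXL Cq to obtain ΔCq. She then calculates the fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_control), once for mock samples and once for stimulated samples. An R of 0.25 would mean 75% knockdown, whereas an R near 1 would mean almost none. She tests the shRNA-by-stimulus interaction on ΔCq for both AXL and IFNB1, and plots all four groups relative to mock-treated scrambled cells to see which line moved.

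**Question 3. What should she do with each possible outcome?**

If R approaches 1 after stimulation, her null result is inconclusive. She should retest with an AXL knockout or acute inhibitor, neither of which relies on RNA interference. Following AXL mRNA and protein across times and doses may also reveal conditions where depletion holds and IFNB1 is measurable but unsaturated. Overexpression tests the other direction, since a suppressor should blunt induction.

If the protein stays depleted throughout, she should consider saturation, bypass, redundancy or a true lack of effect. Either way, a claim about STING needs cGAMP or STING knockout, because poly(dA:dT) can also engage RIG-I.

Evidence for this kind of rebound is narrow and limited to mRNA. Finding it would not prove protein recovery, interferon feedback or the cause of her null result.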